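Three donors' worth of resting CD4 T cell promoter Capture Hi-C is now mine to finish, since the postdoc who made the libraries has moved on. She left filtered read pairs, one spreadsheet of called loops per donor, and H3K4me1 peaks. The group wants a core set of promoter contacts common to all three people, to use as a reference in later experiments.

Which caller made these spreadsheets? I need to find out, because the share of calls recurring on precisely the same fragment can be below 10% for ChiCMaxima or near 50% for GOTHiC, and more overlap doesn't guarantee better loops. If it was CHiCAGO, the final list should come from running the donors together.

A strict three-way intersection would lose many real contacts and tempt me to label the remainder donor-specific. Sparse sampling alone can move a call several fragments, however well the libraries were made.

So I'll drop trans and bait-to-bait pairs, then work bait by bait, measuring the gap from every call to its nearest counterpart in each other donor. The spread of gaps will set my allowance, most likely about 20 kb. A call enters the core set when both other donors support it within that allowance. I'll warn the group that this larger set cannot distinguish neighboring enhancers.

Evidence from other groups is mixed, so I'll test the benefit here by viewing the donors' smoothed profiles together and checking whether H3K4me1 enrichment holds up against the strict intersection.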